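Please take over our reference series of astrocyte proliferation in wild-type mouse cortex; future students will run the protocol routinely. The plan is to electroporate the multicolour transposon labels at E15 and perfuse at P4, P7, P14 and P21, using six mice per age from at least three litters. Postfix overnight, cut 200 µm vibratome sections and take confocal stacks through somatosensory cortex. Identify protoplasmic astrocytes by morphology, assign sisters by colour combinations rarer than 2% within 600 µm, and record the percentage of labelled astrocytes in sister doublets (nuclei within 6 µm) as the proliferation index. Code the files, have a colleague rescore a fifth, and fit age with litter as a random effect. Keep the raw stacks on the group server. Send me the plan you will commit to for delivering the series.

Between labelling at E15 and counting after birth, several things determine whether a division appears as a doublet. Integrated transposons pass to daughter cells, so dilution should not erase the lineage, although the series represents only descendants of the electroporated progenitors. Unrelated cells could share a colour, but the rarity threshold combined with such close apposition makes false doublets unlikely. Sectioning will separate some pairs, yet a 6 µm spacing within a 200 µm slice implies a loss of only a few percent at most, as a rough estimate.

The more serious question is what happens to sisters after mitosis. Some move apart and leave the count, while others may remain together long after they stop cycling. Doublet frequency therefore reflects both how often cells divide and how long their daughters stay adjacent. At P4, rapid dispersal and cortical expansion could hide many recent divisions. By P21, persistent pairs could suggest continuing proliferation when little remains. Since this bias plausibly changes with age, it could reshape the reference curve, and rescoring would simply reproduce it. Colour establishes kinship but does not date the division.

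Morphological identification is also harder at P4, when astrocytes are less elaborate. However, labelled processes in thick stacks should distinguish most of them, so this does not justify redesign. An independent measure of cycling is more valuable. EdU would provide one, but it adds injections, and standard copper-based detection can quench fluorescent proteins. Ki67 can be stained in the same animals using a far-red channel.

The committed plan retains the proposed ages, animals, imaging and analysis, with one change: stain thinner adjacent sections for Ki67 at every age and use the positive fraction of labelled astrocytes as the proliferation index, reporting doublets alongside as a measure of sister proximity. Future students should inherit that definition. Confidence is fairly high that doublets alone risk misrepresenting the time course, although the size of the distortion remains uncertain.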